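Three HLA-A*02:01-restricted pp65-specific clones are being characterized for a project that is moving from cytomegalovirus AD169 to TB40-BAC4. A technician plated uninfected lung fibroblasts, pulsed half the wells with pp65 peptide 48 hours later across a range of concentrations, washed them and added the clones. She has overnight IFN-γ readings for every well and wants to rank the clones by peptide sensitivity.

Each reading equals background, B, plus a response to displayed peptide. During infection, display depends on antigen supply and evasion. Thus TB40-BAC4 targets first offered at 48 hours can go unrecognized, probably because US11 prevails without AD169's plentiful pp65.

These targets contain no virus, so display follows the peptide dose. Subtracting the unpulsed reading and scaling to the plateau gives f = (reading − B) / (plateau − B). Rank normally: the lowest concentration giving f = 0.5 marks the most sensitive clone. Reports on infected targets conflict, so pilot those separately.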